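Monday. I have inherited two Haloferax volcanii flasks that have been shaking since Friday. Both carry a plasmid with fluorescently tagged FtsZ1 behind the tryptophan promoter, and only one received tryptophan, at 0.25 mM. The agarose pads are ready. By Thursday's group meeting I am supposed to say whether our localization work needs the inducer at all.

The obvious move is counting cells with foci, but stationary-phase leakage could make that a tie. I need spot counts per cell, sizes and intensities above background, using identical, unsaturated settings. Leakage should give several small spots, roughly tenfold fainter than the lone induced focus. Next I'll dilute both flasks, keeping their tryptophan levels, and image at 6, 12 and 18 hours. Uninduced spots should disappear by about 12. Bright foci that linger are probably aggregates, even at this mild dose, and would call for less induction. The evidence is limited, so my timings may differ.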